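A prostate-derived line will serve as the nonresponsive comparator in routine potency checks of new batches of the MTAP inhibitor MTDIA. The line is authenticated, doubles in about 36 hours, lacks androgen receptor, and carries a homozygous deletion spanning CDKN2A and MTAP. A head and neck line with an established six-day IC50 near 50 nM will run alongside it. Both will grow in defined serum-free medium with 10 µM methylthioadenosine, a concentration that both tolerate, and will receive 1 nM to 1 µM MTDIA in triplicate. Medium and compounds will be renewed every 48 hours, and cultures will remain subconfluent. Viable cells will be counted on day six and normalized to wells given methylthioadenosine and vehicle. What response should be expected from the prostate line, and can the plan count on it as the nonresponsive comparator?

MTDIA acts by preventing MTAP from clearing methylthioadenosine, which then accumulates and interferes with processes including protein arginine methylation. A line with both copies of MTAP deleted has no enzyme to inhibit. It may already bear a burden of methylthioadenosine, but the drug should add nothing to it. Prostate origin and androgen receptor status do not change that reasoning, since any reliance on this salvage pathway requires the pathway to be present.

Could the cell count fall anyway? Deleted cells can be sensitive to supplied methylthioadenosine, but this line tolerates 10 µM, and the reference wells receive the same amount. Serum would be a more troublesome complication, because it can contain MTAP activity. Inhibiting that enzyme would preserve methylthioadenosine in the medium and could make even a deleted line appear responsive. Defined serum-free medium removes this route. An unrelated toxicity at 1 µM remains possible, although nothing given suggests it, and the dose series would reveal it.

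A flat curve could also arise because the cultures were unable to show inhibition. Here, six days allows about four doublings at the stated rate, and subconfluence prevents untreated wells from reaching a ceiling while treated wells catch up. Renewal every 48 hours limits depletion of both nutrients and compounds. Counting viable cells avoids confusing altered metabolism with altered cell number. An inactive batch would leave the prostate line unaffected too, but the head and neck line would expose it by losing its response near 50 nM. The range brackets that value well, extending twentyfold above it.

The prostate line should therefore stay near 100 percent of its methylthioadenosine and vehicle control from 1 nM to 1 µM, with no measurable IC50. Confidence is high because the expectation rests on absence of the target in an authenticated line, although the first run will establish the ordinary scatter. The plan can count on it as the nonresponsive comparator and should proceed unchanged, with batch potency judged from the responsive line.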